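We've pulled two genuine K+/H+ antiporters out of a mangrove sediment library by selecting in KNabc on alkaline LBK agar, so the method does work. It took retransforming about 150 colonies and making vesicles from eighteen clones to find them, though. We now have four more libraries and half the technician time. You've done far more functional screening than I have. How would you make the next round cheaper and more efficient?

I'd replace the individual retransformations with one pooled retransformation per library. Scrape the primary selection plates, miniprep the pool, transform fresh KNabc and select again. Chromosomal suppressors get left behind, while plasmids that really rescue are enriched. Use about a nanogram of DNA to limit double transformants, and stop after one or two rounds without liquid enrichment, because the fastest growers take over. Pooling small and large colonies separately helps preserve weaker hits.

First, spend a few plates tuning the selection with your two confirmed antiporters and empty vector. Try your current pH and 0.2 units either side, at two or three KCl concentrations, plus pH 8.0 with no added KCl. The potassium in LBK helps the host itself tolerate alkali, and raising the pH to compensate can lose real antiporters. Tryptone and yeast extract can supply enough potassium for rescue in broth, and these plates will show whether that holds on agar. Allow at least 24 hours, and choose the mildest condition that suppresses the vector while keeping both positives. If you drop the KCl, also plate some library on LBK, since low affinity transporters may need it. Buffer the agar with 100 mM HEPES, adjust with Tris base to avoid adding potassium and keep sodium low, since contaminating sodium at high pH also selects for Na+/H+ antiporters.

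Then sequence before making any vesicles. End sequence 24 to 48 secondary colonies per library, group the duplicates and get whole plasmid sequences for the unique ones. If one insert dominates, sequence the pool to find the rarer ones. Prioritise predicted transporters and unknown proteins with several membrane helices, so you still have room for novelty. Your sixteen unsuccessful vesicle clones are worth sequencing too, as they show what tends to fool this screen.

Spot dilutions of the unique clones on your tuned alkaline medium, high KCl, 0.2 M NaCl and a permissive plate, and take only the best three or four per library into vesicles. Check that this panel ranks your two real hits above the old failures before relying on it. Freeze cell pellets as you go, then prepare vesicles in batches with a positive and an empty vector control.

I'd run one library first, alongside a separate aliquot spiked with a known positive to check recovery. If a library gives only a dozen or so primary colonies, individual retransformation is still simpler and protects weak hits.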